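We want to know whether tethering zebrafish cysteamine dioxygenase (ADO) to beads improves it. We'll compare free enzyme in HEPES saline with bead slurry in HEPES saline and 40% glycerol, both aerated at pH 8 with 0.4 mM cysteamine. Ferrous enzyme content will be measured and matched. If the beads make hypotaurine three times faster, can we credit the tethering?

Most people would ask about unequal enzyme loading, but you're matching that. What remains unmatched is a major component of the liquid, and molecules that plentiful needn't bind tightly to have an effect. In calorimetry, gas intended only to transmit pressure can shrink a porous solid's heat signal, probably partly by getting trapped within it.

Your slurry's glycerol could be just such a participant, and you might credit beads that actually hinder the enzyme. With mouse ADO, glycerol lifts kcat/KM roughly fivefold at 40% and sevenfold at 55%, seemingly by steering cysteamine into productive binding through both thiolate and amine. For zebrafish this is only a suspicion.

To settle it, wash the beads and assay both forms in 0, 40 and 55% glycerol, calibrating hypotaurine at each level. Avoid sucrose or albumin as replacement stabilisers, since they inhibit mouse ADO. Credit tethering only with the advantage that survives at equal glycerol.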